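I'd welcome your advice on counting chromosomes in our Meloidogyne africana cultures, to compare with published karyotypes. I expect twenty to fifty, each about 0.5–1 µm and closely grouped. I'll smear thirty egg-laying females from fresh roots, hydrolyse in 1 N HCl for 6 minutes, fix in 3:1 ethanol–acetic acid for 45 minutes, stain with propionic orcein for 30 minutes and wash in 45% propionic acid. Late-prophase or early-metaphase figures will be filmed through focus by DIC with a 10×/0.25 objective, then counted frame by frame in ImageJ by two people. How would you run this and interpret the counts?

I'd change the objective before collecting anything, because a 10×/0.25 won't give you usable counts. Use a 100× oil objective of about 1.3–1.4 numerical aperture, with a matching condenser, and keep the 10× for finding figures.

In green light, your resolution would be about 0.61 × 0.55/0.25, or 1.3 µm. That is larger than the chromosomes themselves, so close neighbours will merge into clumps. The depth of field is also roughly 10 µm, which means filming through focus won't separate those lying above one another. Neither DIC nor enlarging in ImageJ restores that detail, and two people could agree nicely on the same undercount. With oil you get about 0.25 µm laterally, which should be enough.

Your smearing and staining sound reasonable. I'd record stacks in steps of about 0.2–0.3 µm, with pixels no larger than about 0.1 µm at the specimen, and try brightfield with a green filter as well, since orcein absorbs well there. Have both people count independently, marking each chromosome once across frames and rejecting figures with unresolved overlaps.

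Then report the mode and range, with the numbers of figures and females. Before comparing with published karyotypes, decide whether you are seeing bivalents or univalents, since meiotic pairing gives the haploid number while mitotic parthenogens show the somatic number. Scatter of one or two is probably counting error, whereas a consistent difference across clear figures from several females deserves attention.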